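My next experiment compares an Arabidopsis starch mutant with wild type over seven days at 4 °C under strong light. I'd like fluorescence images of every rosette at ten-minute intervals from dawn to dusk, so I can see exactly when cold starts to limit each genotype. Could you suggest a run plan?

A quick reading of those curves would assign the whole decline to cold, when some could come from the imaging. Saturating-pulse measurements repeated more often than hourly are reported to inhibit chilled Arabidopsis substantially. The observation is preliminary and unexplained, with no known signature to look for. Wild type won't settle the matter, since it receives the pulses too.

Set up four groups: each genotype imaged hourly by day, and each genotype spared all daytime pulses and dark periods. Give them identical cold and light in a single run, as ΦPSII and Fv/Fm move between runs even in the same chamber.

Record Fv/Fm in every group before dawn, and finish with ΦPSII and growth for all four. Within each genotype, ask whether the imaged plants did worse. Hourly imaging is workable, but it still needs this check. If it carries a cost, try a longer interval and repeat. Hold off on ten-minute imaging until that rate has matched spared plants in both genotypes.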